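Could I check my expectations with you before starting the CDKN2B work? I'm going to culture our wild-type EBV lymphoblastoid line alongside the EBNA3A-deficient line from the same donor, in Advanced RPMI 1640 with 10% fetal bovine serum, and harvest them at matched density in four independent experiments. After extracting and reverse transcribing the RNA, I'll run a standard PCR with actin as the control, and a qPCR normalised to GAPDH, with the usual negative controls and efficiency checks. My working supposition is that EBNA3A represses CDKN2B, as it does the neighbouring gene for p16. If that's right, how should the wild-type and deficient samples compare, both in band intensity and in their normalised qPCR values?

Let's follow the message, starting in the cells. With one line per genotype, we could be seeing a quirk of either line, and four harvests won't remove that. Sharing a donor and matching density remove two major sources of variation, though, and a quirk would have to oppose the repression strongly to reverse our prediction. It mainly limits how firmly we can attribute a difference without another pair or a rescue.

Next we extract and reverse transcribe. General losses affect GAPDH too and largely cancel. Residual genomic DNA could add to a scarce CDKN2B signal, but would tend to narrow the gap, and a control without reverse transcriptase reveals it. Finally we amplify, where the standard PCR may plateau and make unequal inputs look alike, so we take our numbers from the qPCR.

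If EBNA3A represses CDKN2B, we expect a faint or absent wild-type band and a stronger band in the deficient line, with similar actin bands. The deficient samples should have a lower CDKN2B Ct relative to GAPDH, and therefore higher normalised expression. With wild type set to one, they will lie above one, by about twofold for each cycle of difference.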